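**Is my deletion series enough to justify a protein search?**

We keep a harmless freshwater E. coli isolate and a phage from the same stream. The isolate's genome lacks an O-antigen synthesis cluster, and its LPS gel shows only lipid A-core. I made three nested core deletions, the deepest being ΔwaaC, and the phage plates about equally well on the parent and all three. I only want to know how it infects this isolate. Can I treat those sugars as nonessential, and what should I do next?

**Best answer**

The standard approach is to shorten the core and see whether plaques disappear. Its flaw appears in smooth hosts, where truncation also removes O-antigen and may uncover a protein that the phage could not otherwise reach. Those hosts call for a side-branch deletion that preserves O-antigen.

Your genome and gel show that the parent is already rough. There is no O-antigen for the deletions to remove, so your reading holds: the deleted sugars are not essential for infection of this isolate. Carry on in the ordinary way.

1. Repeat the titrations with independent cultures. Divide each mutant titre by the parental titre to obtain efficiency of plating. The parent is the correct reference, and you need no additional rough control.
2. Measure adsorption on all four strains. Start with 0.01 phage per cell for 20 minutes, and adjust the timing from a parental time course. Pellet the cells and titre the liquid. The fraction bound is 1 − (supernatant titre / cell-free control titre).
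3. Read the two measurements together. Normal binding and plating mean that the missing sugars make no detectable contribution under these conditions. Weak binding with normal plating suggests that they help attachment without being essential.
4. Delete candidate outer membrane protein genes in the parent. Reasonable starting points include ompC, ompF, ompA, lamB, fhuA and btuB. Alternatively, sequence spontaneous resistant colonies to obtain candidates.
5. Repeat both assays on those mutants, and complement any resistant one. Loss of binding and infection, with both restored by the gene, is good evidence that you have found the receptor.

When writing up, remember that ΔwaaC retains lipid A and Kdo, so your series does not test those parts of the molecule. State the conclusion for this isolate, which is the host you set out to understand.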